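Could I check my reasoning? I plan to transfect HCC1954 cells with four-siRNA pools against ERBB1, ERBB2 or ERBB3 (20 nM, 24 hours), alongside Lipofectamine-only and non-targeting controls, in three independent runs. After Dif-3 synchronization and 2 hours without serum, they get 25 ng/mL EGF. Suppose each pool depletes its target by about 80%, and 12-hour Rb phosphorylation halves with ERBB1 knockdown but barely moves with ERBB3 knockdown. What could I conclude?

The signal begins as Rb in arrested cells, gains phosphate as cyclin-dependent kinases become active after release, and ends as an antibody signal in a lysate. Along the way, phospho-Rb could fall because Rb protein is lost or because cells detach and are discarded. To explain a halving, ERBB1 knockdown would have to remove about half the Rb per cell, or half the cells without any loading correction. Equal loading deals with cell number, and total Rb shows any protein loss. Some decline in total Rb can accompany arrest, but reduced phosphorylation is the likelier main effect.

Further upstream, the phosphorylation need not all come from added EGF. HCC1954 cells have amplified ERBB2 and an activating PIK3CA mutation, and removing Dif-3 itself permits cyclin D1 to recover. This background could be substantial, but it is also present in the non-targeting control, so it cannot by itself create the knockdown difference. It only limits calling that difference EGF-specific, which would need a release without EGF.

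At the receptor, about a fifth of ERBB3 remains, and this could still signal alongside abundant ERBB2. EGF also binds ERBB1 and not ERBB3, while mutant PI3K may lessen the need for ERBB3. A small effect is therefore biologically reasonable, but it cannot establish that ERBB3 is dispensable.

The supported conclusion is that, relative to the non-targeting control, ERBB1 is needed for full Rb phosphorylation 12 hours after release into EGF, whereas a comparable 80% depletion of ERBB3 has little effect. This is consistent with ERBB1 promoting progression through G1 in these cells, and agreement between individual siRNAs would secure the attribution. The result does not distinguish delay from lasting arrest, or speak to ERBB3's role under neuregulin stimulation.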